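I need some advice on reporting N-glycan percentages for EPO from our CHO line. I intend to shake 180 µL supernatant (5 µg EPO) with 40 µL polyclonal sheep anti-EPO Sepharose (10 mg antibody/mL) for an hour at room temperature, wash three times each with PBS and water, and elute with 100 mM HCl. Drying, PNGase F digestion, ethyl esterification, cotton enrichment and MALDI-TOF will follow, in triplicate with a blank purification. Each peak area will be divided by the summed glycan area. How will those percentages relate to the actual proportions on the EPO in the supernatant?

Let's trace where one glycan could gain on another, since losses shared equally cancel when we normalise. The first place is capture, where the antibody might favour certain glycoforms. We have 400 µg of antibody, or roughly 5 nmol of binding sites, against about 0.17 nmol of EPO. Even if only a tenth of those sites work, we have a threefold excess at micromolar concentration, far above typical antibody dissociation constants. A polyclonal also recognises several protein epitopes, so a glycoform would have to bind much more weakly at nearly all of them to escape. Elution at about pH 1 should release them broadly alike. Appreciable purification bias is therefore unlikely, even with incomplete recovery.

Next, could that acid remove sialic acids? Deliberate desialylation at this acidity typically takes something like an hour at 80 °C. A brief room-temperature elution should remove little, provided we dry promptly without prolonged heating.

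Finally, does peak area track abundance? The main MALDI distortion for EPO would be sialic acid loss and charge-dependent ionisation, and esterification addresses both. CHO's α2,3-linked sialic acids become neutral lactones, so we assign those masses. Some response variation across the mass range remains, which can shift individual percentages, particularly for the largest glycans, but is unlikely to change the overall picture.

We should expect the percentages to be a good approximation of the N-glycan proportions on EPO in the supernatant, with little distortion from purification. We can proceed as planned, using the blank to check for background glycans and integrating whole isotope envelopes. We should report the values as relative abundances of the detected N-glycans, pooled across EPO's three sites, rather than as calibrated mole fractions or percentages of EPO molecules.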